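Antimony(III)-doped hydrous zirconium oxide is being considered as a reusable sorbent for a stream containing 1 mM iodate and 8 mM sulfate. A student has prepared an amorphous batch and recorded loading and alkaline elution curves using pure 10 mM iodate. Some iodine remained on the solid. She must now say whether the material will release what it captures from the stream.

Question 1. Can she predict the service residue from her curves?

No. The residue changes with loading conditions, so it is neither a constant percentage nor a constant amount per gram. It appears after concentrated pure loading and mostly disappears with more dilute, sulfate-bearing feed. Subtracting it per gram could wrongly cancel her entire service uptake.

Question 2. What should she measure?

She should load fresh sorbent with the stream until the effluent steadies at feed concentration. Bound iodate is the sum of (feed minus effluent concentration) times fraction volume, negative terms included. After a short rinse, she should strip exhaustively with 0.1 M NaOH and divide released by bound. She should repeat after rinsing and reconditioning with 0.1 M HCl, keeping cycle one separate. Iodide also needs measuring, because antimony(III) reduces a little iodate.

Question 3. Would nearly complete recovery prove that sulfate blocks the irreversible sites?

No. That is plausible, but iodate concentration changed too. She would need both concentrations, each with and without sulfate, followed by identical stripping.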